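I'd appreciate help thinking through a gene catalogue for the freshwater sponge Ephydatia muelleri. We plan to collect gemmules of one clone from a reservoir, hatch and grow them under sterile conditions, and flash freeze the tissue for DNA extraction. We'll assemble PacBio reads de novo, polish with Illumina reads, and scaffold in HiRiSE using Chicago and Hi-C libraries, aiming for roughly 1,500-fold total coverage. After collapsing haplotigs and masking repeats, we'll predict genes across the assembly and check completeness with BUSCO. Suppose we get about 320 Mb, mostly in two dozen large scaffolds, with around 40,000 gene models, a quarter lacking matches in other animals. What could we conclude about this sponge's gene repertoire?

Our pipeline assumes that the DNA comes from one organism, as it nearly does for clean animal tissue. Sponges live with microbes, and wild gemmules can carry bacteria inside as well as on their coats. Sterile culture excludes newcomers but keeps those residents, and nothing in our plan removes their sequences.

At 1,500-fold coverage, a bacterium at a few percent of the sponge's genome copy number can assemble well, even into one large scaffold. Roughly 4 Mb would be only 1% of our assembly, yet hold 3,000 to 4,000 genes, many without animal matches. Even if our predictor called only half, that would distort the 10,000 apparent novelties. BUSCO wouldn't warn us, because it checks for expected animal genes.

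Leftover haplotigs, transposons and split models could also inflate the count, while sparse sampling of sponges makes real genes look unique.

So we have a probably chromosome-scale assembly whose catalogue likely mixes sponge and bacterial genes. The sponge may well be gene-rich, but we can't yet claim 40,000 genes or a quarter as novel. We should first screen every scaffold, including the large ones, by GC content, coverage, taxonomic hits, introns and Hi-C contacts, then remove microbial sequences and recount with RNA-seq support.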